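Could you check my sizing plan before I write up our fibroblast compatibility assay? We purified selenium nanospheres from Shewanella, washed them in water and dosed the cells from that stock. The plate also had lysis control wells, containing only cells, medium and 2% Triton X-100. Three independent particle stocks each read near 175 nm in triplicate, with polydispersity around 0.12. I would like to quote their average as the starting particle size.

Go ahead. Extra checks matter when detergent touches the particles: 2% Triton strips less of their lipid-rich cap than boiling 10% SDS but can clump them more, and SDS sometimes enlarges them too. Reports differ among labs, so such samples need their own separate cap and aggregation measurements.

Your Triton was confined to particle-free wells and cannot have affected the stocks. Average each stock's readings, then report the mean and standard deviation of those three values. Label it hydrodynamic diameter in water before dosing, and include the polydispersity.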